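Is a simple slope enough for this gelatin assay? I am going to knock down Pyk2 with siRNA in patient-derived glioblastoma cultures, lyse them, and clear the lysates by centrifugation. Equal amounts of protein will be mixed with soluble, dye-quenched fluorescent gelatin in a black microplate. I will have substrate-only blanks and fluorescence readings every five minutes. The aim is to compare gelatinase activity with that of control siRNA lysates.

**Best answer:** A slope will do. The trouble with Pyk2 siRNA and gelatin comes in imaging assays, where living cells of some primary human glioblastoma lines tear a coating on glass and leave dark gaps that pass for digestion. You are mixing lysate with dissolved substrate, which leaves neither a living cell to tug nor a film to break. Your signal rises as cleavage relieves the dye's quenching.

Subtract the blank, fit the early linear part of each trace, and compare rates per microgram of protein across independent transfections.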